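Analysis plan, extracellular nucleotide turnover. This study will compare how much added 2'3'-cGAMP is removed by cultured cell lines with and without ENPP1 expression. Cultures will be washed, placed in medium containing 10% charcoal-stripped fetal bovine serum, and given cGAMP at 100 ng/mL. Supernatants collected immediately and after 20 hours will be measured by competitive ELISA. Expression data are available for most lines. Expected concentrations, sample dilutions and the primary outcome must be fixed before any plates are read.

The conventional plan would allow for heavy degradation by serum in every well and dilute all endpoint samples lightly, but this could put many samples beyond the assay's range. Although charcoal treatment is aimed at small molecules, stripped serum can also lack the ENPP1 activity of ordinary serum. We therefore expect close to 100 ng/mL at 20 hours wherever cells contribute no active ENPP1.

The dilution factor will equal the expected concentration divided by the standard curve's midpoint. With a midpoint of 2 ng/mL, baseline samples, ENPP1-negative cultures and cell-free controls will all be read at 1:50. Expressing and uncharacterized lines will also be read at 1:5.

Recovery will be defined as endpoint concentration over baseline concentration. The primary outcome, cell-dependent loss, will be 1 − (recovery with cells / recovery without cells). High recovery in a negative line will be accepted as the anticipated result.

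Because support for this stability is limited to one commercial serum, each lot must show nearly complete cell-free recovery. A known ENPP1-expressing line will confirm that degradation is detectable.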